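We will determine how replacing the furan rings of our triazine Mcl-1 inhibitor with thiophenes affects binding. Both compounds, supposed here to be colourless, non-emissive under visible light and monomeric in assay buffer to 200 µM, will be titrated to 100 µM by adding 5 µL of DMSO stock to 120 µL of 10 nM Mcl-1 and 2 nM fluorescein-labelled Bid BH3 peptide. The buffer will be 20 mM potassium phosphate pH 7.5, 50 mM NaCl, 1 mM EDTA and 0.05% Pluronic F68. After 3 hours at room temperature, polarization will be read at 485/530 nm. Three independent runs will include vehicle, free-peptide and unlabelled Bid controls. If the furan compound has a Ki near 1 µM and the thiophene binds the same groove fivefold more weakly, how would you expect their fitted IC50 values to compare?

Fluorescence polarization reports how quickly the labelled peptide tumbles. Bid bound to Mcl-1 tumbles slowly and gives high polarization, and a competitor for the groove lowers the signal towards the free-peptide value. The IC50 exceeds the Ki because the inhibitor must compete with the probe and occupy spare protein. That multiplier depends on the protein concentration, probe concentration and probe affinity, all of which are the same for the two compounds.

The proportionality would break down if either inhibitor bound tightly enough to be depleted by the protein, but micromolar compounds are in at least hundredfold excess over 10 nM Mcl-1. The additions bring DMSO to 4%, which could shift peptide affinity slightly, but this is shared by both titrations and the vehicle control. With colourless, non-emissive, monomeric compounds, neither optical interference nor aggregation should distort the comparison, and three hours should be ample for equilibration.

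The thiophene's IC50 should therefore be about five times the furan's, appearing as a parallel rightward shift of roughly 0.7 log units. Assuming a probe Kd of around 5 to 10 nM, rough values would be 2 to 4 µM for the furan and 10 to 20 µM for the thiophene. Both midpoints lie well inside the 100 µM range, and the free-peptide and unlabelled Bid controls define the lower plateau for fitting. The design is suitable for measuring this difference.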